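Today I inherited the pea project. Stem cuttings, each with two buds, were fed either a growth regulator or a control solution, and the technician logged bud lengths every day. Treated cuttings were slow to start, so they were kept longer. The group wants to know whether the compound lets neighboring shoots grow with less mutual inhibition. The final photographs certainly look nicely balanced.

I should trace each cutting's growth history before trusting that balance. If a leading shoot quit and released its neighbor, I would get the same photograph as if they had never competed. Longer length over summed length would be near 0.5 either way. Keeping the treated cuttings longer need not have matched their stage to the controls, either.

I'll draw upper against lower shoot length, one connected line per cutting. Travel along the diagonal means they grew together, travel along an axis means one dominated, and an elbow from axis toward diagonal means they took turns. My main comparison will be how often each shape occurs per treatment. For the elbows, I'll check that the second shoot began as the first slowed, and that the ratio rose and then fell.

I know of this behavior in certain Arabidopsis lines, but not how common it is in pea, so I have to look. Single-bud cuttings would tell me whether the compound stops shoots early even without a rival. I'll report reduced inhibition only if treatment makes simultaneous growth more frequent.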